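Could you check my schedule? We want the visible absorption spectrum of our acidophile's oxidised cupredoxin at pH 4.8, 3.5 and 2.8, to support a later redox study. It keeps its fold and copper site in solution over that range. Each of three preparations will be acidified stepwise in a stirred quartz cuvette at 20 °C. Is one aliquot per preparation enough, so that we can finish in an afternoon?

Carrying one sample through increasingly harsh conditions makes me ask whether the stability evidence applies where the measurement happens. It may not when a protein is adsorbed. On graphite, acid can abolish a cupredoxin's wave for good, probably through distortion at the surface.

That requires the signal to come from molecules in contact with a solid. Your light beam samples protein dissolved in the cuvette, exactly the state in which it is known to remain intact.

One aliquot per preparation will do. Add acid with stirring, confirm the pH, record each spectrum and correct for dilution. Treat the three preparations as your replicates, and book the afternoon.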